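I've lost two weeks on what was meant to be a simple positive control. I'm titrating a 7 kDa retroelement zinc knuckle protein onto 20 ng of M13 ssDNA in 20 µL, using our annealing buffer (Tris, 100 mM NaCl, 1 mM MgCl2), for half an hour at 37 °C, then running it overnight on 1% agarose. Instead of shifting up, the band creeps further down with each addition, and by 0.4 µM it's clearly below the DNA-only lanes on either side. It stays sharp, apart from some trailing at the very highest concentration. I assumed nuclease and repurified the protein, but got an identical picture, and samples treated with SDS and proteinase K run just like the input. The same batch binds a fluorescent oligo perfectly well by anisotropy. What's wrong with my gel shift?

Your gel shift is most likely working. Nucleocapsid-type zinc knuckle proteins can compact M13 ssDNA, and a floppy circle drawn into a tight particle can run faster through agarose despite the added mass and reduced charge. Recovery with SDS and proteinase K rules out nuclease, and the trailing probably marks the start of aggregation.

The numbers fit too. You have about 3 µM nucleotides, so 0.4 µM protein is one per seven or eight nucleotides, around saturation for this kind of protein.

I would run one more gel:

- Titrate from 0 to 2 µM, including an SDS-treated sample. Expect mobility to peak near saturation, probably followed by smearing or material in the well.
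- Add a lane with E. coli SSB or T4 gene 32 protein, about 0.5 µg, for a conventional upward shift.
- Keep stain out of the gel and SDS out of the loading dye, then post-stain with SYBR Gold. Coated DNA can stain weakly, so measure migration rather than intensity.

If you need direct evidence of compaction, compare free and bound DNA by AFM or electron microscopy. If you need an upward shift with this protein, try your fluorescent oligo on a cold 6% native polyacrylamide gel without EDTA. Otherwise, use the reversible downward shift as your positive control and carry on.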